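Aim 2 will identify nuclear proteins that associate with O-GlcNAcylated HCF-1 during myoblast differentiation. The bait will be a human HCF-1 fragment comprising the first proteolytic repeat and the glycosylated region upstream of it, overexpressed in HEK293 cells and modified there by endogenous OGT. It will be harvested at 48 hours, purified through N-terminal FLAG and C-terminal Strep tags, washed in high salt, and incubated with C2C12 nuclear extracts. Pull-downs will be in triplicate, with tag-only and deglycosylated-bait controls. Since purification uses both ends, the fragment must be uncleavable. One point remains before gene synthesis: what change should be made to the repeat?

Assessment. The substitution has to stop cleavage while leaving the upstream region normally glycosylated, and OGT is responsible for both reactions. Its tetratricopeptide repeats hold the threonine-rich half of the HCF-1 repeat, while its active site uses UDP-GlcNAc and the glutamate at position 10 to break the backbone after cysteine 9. Either half could be altered, so what would OGT do on each mutant? With the glutamate replaced, it could still dock but never finish the reaction, and might sit there unproductively. With the threonines replaced, it would have to reach the upstream sites without help from the repeat. Either could leave overexpressed bait short of sugar.

Which cost is real cannot be reasoned out, and the answer rests on a small amount of experimental evidence. Glutamate substitutions, even conservative ones, tighten OGT binding and tend to lower upstream glycosylation, probably by trapping the enzyme. Disrupting docking blocks cleavage and leaves glycosylation close to normal, because the upstream region recruits OGT on its own.

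The construct will therefore carry alanines in place of threonines 17, 19, 21 and 22, with glutamate 10 retained. A small trial expression will confirm that it stays intact and is glycosylated comparably to wild-type and repeat-deleted fragments before the pull-downs begin.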